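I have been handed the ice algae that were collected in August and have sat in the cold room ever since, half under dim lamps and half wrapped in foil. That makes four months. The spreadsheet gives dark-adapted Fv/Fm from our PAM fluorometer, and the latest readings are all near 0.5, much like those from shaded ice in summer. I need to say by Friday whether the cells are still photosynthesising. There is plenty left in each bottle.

The spreadsheet cannot settle this. Fv/Fm describes the potential efficiency of whatever photosystem II still fluoresces, so stored cells can read 0.5 with no measurable electron transport. I need a rapid light curve from each bottle. I will step the irradiance E up to a level that saturates fresh cells, calculating relative transport as rETR = 0.5 × E × (Fm′ − F)/Fm′. If nothing registers, I will check the instrument with a filtered blank and active algae. Only bottles with measurable transport get called active. Until then, I can report only that variable fluorescence persists.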